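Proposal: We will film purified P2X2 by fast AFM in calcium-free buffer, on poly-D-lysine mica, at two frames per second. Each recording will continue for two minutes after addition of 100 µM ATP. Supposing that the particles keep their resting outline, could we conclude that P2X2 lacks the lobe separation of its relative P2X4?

Review: That would be a claim of immobility about a molecule that you had deliberately immobilised. Whatever fastens a protein down can also resist its internal movements, or draw its ligand away.

P2X4 itself would probably fail your test. On poly-D-lysine it shows no clear change at 100 µM ATP and needs minutes at 1 mM, although it responds within seconds of uncaging on KCl-treated mica. Restraint and ATP capture are plausible, unproven explanations. For P2X2 this is only a suspicion, but you could mistake a surface effect for a difference between subtypes.

Dynamics call for the weakest attachment that permits imaging. Add a condition with uncoated mica, treated with 1 M KCl for 30 minutes and rinsed. On both surfaces, photolyse 200 µM caged ATP at the same pH. Accept some drift, and align and average about ten particles at each time after the flash. If the coating is hiding a response, lobes should appear on the uncoated mica. If the protein detaches, move to a supported bilayer.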